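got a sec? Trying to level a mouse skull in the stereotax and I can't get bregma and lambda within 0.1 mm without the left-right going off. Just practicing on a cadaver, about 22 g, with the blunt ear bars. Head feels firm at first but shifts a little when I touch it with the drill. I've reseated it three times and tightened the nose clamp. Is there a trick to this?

It sounds like the ear bars aren't seated on bone, so the head slips with each adjustment. Tightening the nose clamp only masks that.

Loosen the clamp and lock one bar. Supporting the head, guide the bony hollow at the ear canal onto that tip, then slide the other in until snug and center the head so both scales match. It should pivot nose up and down with no sideways play. Then hook in the incisors, clamp lightly, and press the skull with forceps to check.

Level left-right first, about 2 mm either side of midline, then fix bregma-lambda with the tooth bar height, easing the clamp as you adjust. Recheck both.

If it still slips, try serrated cuffs or a fresher cadaver, since stiff or thawed ones can seat poorly.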